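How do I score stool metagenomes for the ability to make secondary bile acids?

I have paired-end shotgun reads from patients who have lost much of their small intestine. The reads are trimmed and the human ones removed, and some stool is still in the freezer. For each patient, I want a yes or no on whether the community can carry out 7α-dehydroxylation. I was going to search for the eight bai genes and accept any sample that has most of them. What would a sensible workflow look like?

Best answer: Base the call on baiE. In short bowel stool, baiA, baiB, baiCD, baiF and baiH can all turn up where there are almost no secondary bile acids, and those five would pass your rule. They belong to large enzyme families, so bacteria without the pathway probably supply homologs of the whole set. Their agreement is no safeguard.

1. Collect all eight Bai proteins from Clostridium scindens, uncultured Oscillospiraceae (CAG:103, UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25. Add homologs from outside the pathway as decoys. Classic producers supply only a small share of human gut baiE, so searching with them alone gives unreliable negatives.
2. Run a translated search, starting at 80% identity over 30 residues, and require two independent fragments per gene. To gain sensitivity, add references. Simply lowering the cutoff can admit baiE-like genes from outside complete operons.
3. Read the sample-by-gene table before combining anything. Genes that stay common where the rest of the operon is missing should not decide the result.
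4. Score baiE plus either baiG or baiI as positive, checking that the five widespread genes are there too.
5. Score a sample lacking baiE, baiG and baiI as negative, however abundant the others are.
6. Mark everything else uncertain and inspect the alignments. If you must answer yes or no, follow baiE, since missing baiG or baiI does not exclude production.
7. Check depth. Expected fragments are roughly read pairs × carrier abundance × gene length / genome length. Ten million pairs, 0.1% abundance, a 500 bp gene and a 3.5 Mb genome give only 1.4, so shallow negatives are weak.

The evidence for this rule is thin, and the cutoffs are suggestions. Test them on some of your frozen stool. Positives should hold substantial deoxycholic and lithocholic acids, and negatives mostly primary bile acids.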